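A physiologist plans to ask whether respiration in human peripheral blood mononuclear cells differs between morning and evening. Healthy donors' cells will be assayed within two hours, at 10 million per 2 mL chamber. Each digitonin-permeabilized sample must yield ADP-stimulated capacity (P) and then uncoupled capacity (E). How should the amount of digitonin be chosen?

The reagent that makes measurement possible stays in the chamber throughout. With any such aid, the amount that most improves one stage may impair a later one, so judging it at the first stage alone is unsafe.

Judging digitonin by titration with succinate and ADP illustrates this. These cells give a biphasic response, and the dose producing most respiration is excessive, leaving E smaller than P. The reason is not known, but the resulting underestimate could distort any daily rhythm.

Choose from complete runs instead. Add 2, 3, 4, 5 or 6 µg per million cells to separate chambers with pyruvate and malate. After about 15 minutes, add ADP, glutamate and succinate for P, then titrate FCCP for E. Reject low doses at which P lags, and high doses at which E, or both rates, decline. Keep the dose giving high, nearly equal values.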